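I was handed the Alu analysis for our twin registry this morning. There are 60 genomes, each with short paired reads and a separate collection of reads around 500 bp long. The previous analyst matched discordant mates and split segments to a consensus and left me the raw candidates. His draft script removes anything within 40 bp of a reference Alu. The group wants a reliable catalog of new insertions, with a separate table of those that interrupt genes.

I need to ask what else could produce an Alu match. The 7SL RNA loci could, since Alu derives from 7SL, and the script will miss them because RepeatMasker calls them srpRNA. A handful could badly distort my gene table. I will pad the 7SLRNA entries by 200 bp both ways and exclude candidates of every evidence type there.

Then there is the 40 bp. A normal pair can reach an existing Alu from much farther off and look discordant if its fragment is unusually long. I will measure each library's fragment lengths and use the 99th percentile as my Alu pad for pair-only calls. Those calls also need two fragments per flank.

That mask will swallow much of the genome. My long split reads owe nothing to fragment length, so calls with unique split anchors get to bypass it. If I later add short split reads, I must validate their calls beside Alus first.

I cannot assume either width is ideal. I will plot density against annotation distance by evidence type, tally known insertions lost, and request PCR on random calls and, separately, on the gene hits.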